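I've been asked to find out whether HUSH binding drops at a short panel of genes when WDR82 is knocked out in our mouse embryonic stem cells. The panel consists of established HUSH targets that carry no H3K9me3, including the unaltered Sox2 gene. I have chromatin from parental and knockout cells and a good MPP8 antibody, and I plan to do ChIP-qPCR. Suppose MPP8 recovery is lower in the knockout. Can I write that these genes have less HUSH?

I should first think about whether MPP8 can speak for the whole complex. It is a shared subunit, and ChIP recovers it whatever its partners are. That causes trouble at HUSH-bound IAPEz retrotransposons in WDR82 knockout mouse stem cells, where MPP8 signal scaled to total reads goes up while the defining subunit TASOR goes down. For an LTR or a TRIM28-bound site, I would need TASOR from both genotypes before saying anything about HUSH.

My panel, though, contains only H3K9me3-negative HUSH targets. In this cell type, after this knockout, MPP8 and TASOR fall together at that class of site. MPP8 therefore gives the right direction of change, and adding a TASOR ChIP is unnecessary for my question.

So I'll run the MPP8 ChIP on parental and knockout chromatin side by side, amplify each gene with its own primers, and express recovery as percent input. Then I'll compare the genotypes across replicates. Wherever MPP8 is reproducibly lower, at Sox2 or elsewhere in the panel, I'll write that HUSH binding is reduced.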